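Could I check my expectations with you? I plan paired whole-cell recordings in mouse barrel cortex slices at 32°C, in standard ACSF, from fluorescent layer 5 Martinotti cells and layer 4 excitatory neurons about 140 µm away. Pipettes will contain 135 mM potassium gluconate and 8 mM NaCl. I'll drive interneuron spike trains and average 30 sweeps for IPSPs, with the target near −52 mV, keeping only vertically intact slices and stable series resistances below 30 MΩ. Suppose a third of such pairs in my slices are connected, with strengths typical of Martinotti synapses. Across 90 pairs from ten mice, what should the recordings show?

What I would be measuring is a voltage change from chloride flowing through GABA-A receptors, so I start with the driving force. With 8 mM chloride inside and roughly 130 mM outside, reversal is near −73 mV at 32°C. That leaves about 20 mV at −52 mV, or slightly less allowing for bicarbonate.

Could that hide weak connections? I would roughly expect Martinotti IPSPs of 0.2 to 0.8 mV here. If single-sweep noise is around 0.2 mV, averaging 30 sweeps brings it to about 0.04 mV, and summation during the train helps further. Typical responses would have to be several times smaller for many to disappear, so I expect to lose only the weakest few. Series resistance below 30 MΩ hardly attenuates such slow signals in current clamp. I would just confirm that −52 mV allows for the roughly 14 mV junction potential, since otherwise the driving force is less than half as large.

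I also wonder about cut axons. Martinotti axons ascend through layer 4, however, and 140 µm is a short path in a vertically intact slice. Besides, the assumed one third already describes connections surviving in the slices, so I shouldn't discount it again.

If a pair were unconnected, I would see an essentially flat average. Spontaneous events aren't locked to the spikes, capacitive crosstalk is too brief to resemble an IPSP, and one inhibitory cell is unlikely to recruit another to fire.

So I expect about 30 connected pairs out of 90, with sampling alone giving roughly 21 to 39. They should show small, short-latency hyperpolarizations of a few tenths of a millivolt that summate during the train, while the other 60 or so stay flat. A count near zero would be real evidence against the assumed connectivity.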